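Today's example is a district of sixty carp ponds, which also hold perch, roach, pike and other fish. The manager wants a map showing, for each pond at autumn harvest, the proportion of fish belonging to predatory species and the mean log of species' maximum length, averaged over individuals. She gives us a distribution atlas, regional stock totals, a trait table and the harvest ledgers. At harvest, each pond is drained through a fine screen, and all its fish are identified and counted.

These records come about because the water leaves and the fish stay behind. Workers sort the catch and write down a number for each species, pond by pond. Each number therefore belongs to the very place and date we want to describe.

Many trait maps have a shakier origin. The analyst knows only which ranges overlap a cell, and guesses local density by dividing total population by range area. Such guesses can make a locally scarce species look dominant. In that setting you should start by weighting species equally, which introduces little bias when abundance is nearly unrelated to the trait.

But look at what our manager has. Every pond was emptied and counted, so there is no local abundance left to guess. We can weight by numbers in the usual way.

First, arrange the ledgers with one row per pond and one column per species, and call each count n. Put the atlas and regional totals aside.

Second, match every species to the trait table. Take the logarithm of its maximum length, call that t, and mark whether the species is predatory.

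Third, multiply n by t for each species, add the products, and divide by the pond's total number of fish. That gives Σnt/Σn. Complete counts need no effort correction.

Fourth, divide the number of predatory fish by the same total. Imagine a pond with 990 carp and 10 pike. Predators make up one percent of its fish, although they make up half its species, and the manager asked about fish.

Finally, check your totals against the ledgers and attach both results to each pond's outline. Label the map with the harvest year, because restocking will change these communities.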